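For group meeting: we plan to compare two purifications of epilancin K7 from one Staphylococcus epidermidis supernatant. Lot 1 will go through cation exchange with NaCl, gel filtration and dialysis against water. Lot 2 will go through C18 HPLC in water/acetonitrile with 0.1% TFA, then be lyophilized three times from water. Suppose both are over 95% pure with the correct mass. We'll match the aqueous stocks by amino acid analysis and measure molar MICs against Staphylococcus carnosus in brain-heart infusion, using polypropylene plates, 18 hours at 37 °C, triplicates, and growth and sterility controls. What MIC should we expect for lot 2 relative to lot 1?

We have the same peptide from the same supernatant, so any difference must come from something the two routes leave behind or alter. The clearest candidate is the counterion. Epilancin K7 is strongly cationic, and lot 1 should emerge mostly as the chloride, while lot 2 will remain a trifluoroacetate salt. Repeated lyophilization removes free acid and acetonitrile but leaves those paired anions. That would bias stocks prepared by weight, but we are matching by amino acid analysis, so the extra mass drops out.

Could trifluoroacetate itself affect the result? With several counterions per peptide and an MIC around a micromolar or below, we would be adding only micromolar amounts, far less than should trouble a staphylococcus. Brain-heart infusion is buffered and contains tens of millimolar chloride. A direct effect on growth is therefore unlikely. That leaves a separate question, which is whether a mole of peptide supplied as the trifluoroacetate is as active as a mole supplied as the chloride. Purity and intact mass say nothing about this, so we have not established that the lots are equivalent.

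The answer cannot be worked out from these facts, and what is known comes from a limited set of experimental results. Epilancin 15X tends to look considerably weaker until its trifluoroacetate is removed, and correcting for salt mass is no substitute. No mechanism or dependable fold change is established, but K7 is similar enough to run the same risk.

Our forecast is that lot 2, as planned, will probably show the higher MIC. Before comparing the purifications, we should lyophilize it at least three times from 2 mM HCl, which drives off TFA and leaves the chloride, then make and quantify the aqueous stock. A reserved portion of the original salt, tested at matched molarity, will tell us how much the exchange mattered.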